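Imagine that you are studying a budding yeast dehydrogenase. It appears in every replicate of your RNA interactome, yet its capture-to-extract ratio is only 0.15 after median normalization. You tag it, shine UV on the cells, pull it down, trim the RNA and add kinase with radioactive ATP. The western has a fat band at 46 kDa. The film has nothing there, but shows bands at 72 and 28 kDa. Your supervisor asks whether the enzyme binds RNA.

You may be tempted to answer no and blame two contaminants. But that ratio averages over all the molecules. A few good binders among many poor ones can produce it, and those few may run somewhere else.

So set up the gel properly. Load inputs and immunoprecipitates washed with one molar sodium chloride, from tagged cells with and without UV, an untagged strain and an established binder. Image from top to bottom, then probe that very membrane for the tag, exposing until faint species emerge. Does one sit under each radioactive band? Are both signals gone in the untagged strain? Unmatched label may belong to a partner.

Now turn to the unirradiated lane. If the species is missing, think of an RNA adduct or a crosslinked partner, and titrate your RNase. If it is present but unlabeled, crosslinked RNA did not cause the shift. Was it in the cell, though? You cannot tell, because you lysed that sample too. Be particularly wary of the 28 kDa band. Ask whether it builds up in standing lysate, fades with protease inhibitors or disappears when the tag changes ends. You may report a subpopulation only after excluding such cleavage.

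Next, score the species one at a time. Subtract background from the radioactivity and divide by that species' unsaturated tag signal. If it is a fraction f of the recovered protein, dividing by the total understates its labeling by one over f. Take its cellular share from the input, since antibodies can enrich it. And remember that the fat band may hold RNA your kinase cannot reach.

Finally, if a mutant improves capture, repeat the assay there. The minor species and its label should climb together.

The evidence for this pattern is narrow, and a gel cannot distinguish a modification, an isoform and an SDS-stable complex. Follow up with denaturing repurification and mass spectrometry.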